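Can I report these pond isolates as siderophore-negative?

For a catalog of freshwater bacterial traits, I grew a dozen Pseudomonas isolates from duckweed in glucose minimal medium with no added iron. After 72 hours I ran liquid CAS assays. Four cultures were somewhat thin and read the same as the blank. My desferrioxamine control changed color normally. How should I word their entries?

What stands out is that these are pseudomonads offered only glucose. Some grow modestly and test negative on that sugar, yet produce plenty of siderophore on succinate. Even with equal growth, output can differ about twofold. Your control shows only that the reagent works.

For now, write "not detected on glucose." Then inoculate washed cells of all twelve into parallel succinate and 20 mM glucose cultures, adding a third substrate if practical. Keep both main substrates, because neither suits every strain. Sample on days 3, 5 and 9.

Avoid cutting phosphate automatically to suit the dye, since that can lower production too. Try about 70 mM and 7 mM on several isolates. Dilute full-strength supernatants and their blanks fivefold with water, checking that diluted medium behaves like water in the assay. Calculate (blank − sample)/blank at 630 nm, convert using standards in equally diluted medium, and multiply by five. Use low phosphate if dilution erases faint signals.

Report each isolate's highest value with its medium. Any remaining negative that grows poorly, or forms a halo on CAS agar, needs another medium.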